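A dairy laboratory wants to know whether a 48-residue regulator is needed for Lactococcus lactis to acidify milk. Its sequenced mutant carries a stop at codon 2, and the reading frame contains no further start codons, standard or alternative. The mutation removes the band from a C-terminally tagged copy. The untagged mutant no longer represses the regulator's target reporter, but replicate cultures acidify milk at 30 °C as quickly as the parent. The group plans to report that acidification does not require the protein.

A ribosome makes the part of a protein that lies between a start codon and the first in-frame stop. A stop at codon N therefore leaves an upstream product of N − 1 residues, and any later in-frame start may supply a second product. The right interpretation follows from working out those products.

First, consider what the blot measures. It detects only molecules containing the C-terminal tag, so it says nothing about the upstream product. If that product is about twenty residues long, it may retain activity. Adding even a small tag can destroy that activity, so an inactive fusion would not settle the matter either. How often this occurs is unknown.

Second, derive the comparison such an allele would need. With normalized reporter signals, null − wild type is the whole effect of the protein, and null − mutant is the effect remaining in the untagged mutant. Retained activity is thus (null − mutant)/(null − wild type), where the null makes no peptide. Values near zero support loss, and values near or above one indicate retention.

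Third, count the products in this strain. Here N is 2, so translation ends after the initiating residue and yields no peptide. There is no later start from which to make a shorter protein. This mutant is already the null in the formula. There is no fragment to test and no further comparator to build, and the loss of repression agrees with that reading.

Finally, analyze the phenotype as usual. Calculate the acidification rate for each independent culture, compare mutant with parent, and give the difference with its confidence interval. Provided that interval excludes a defect of practical importance, the group's conclusion stands. The protein is dispensable for acidifying milk at 30 °C under the conditions tested.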